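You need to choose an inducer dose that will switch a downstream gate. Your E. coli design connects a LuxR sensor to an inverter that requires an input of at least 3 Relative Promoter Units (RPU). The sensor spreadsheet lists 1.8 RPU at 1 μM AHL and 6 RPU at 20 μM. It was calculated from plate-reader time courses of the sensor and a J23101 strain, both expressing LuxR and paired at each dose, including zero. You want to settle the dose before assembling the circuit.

Recalculate the sensor's output before choosing 20 μM, because it may never reach the threshold. J23101 can be repressed in cells that have both LuxR and AHL, as the paired reference did. Lower doses have a mild effect, but near 20 μM about three quarters of its activity may disappear. In that case, the listed 6 RPU would really be about 1.5, and the inverter would not switch.

1. Return to the raw fluorescence (F) and optical density (OD), and remove their backgrounds. Obtain S = (dF/dt)/OD for each culture, averaged while growth is exponential.
2. Confirm that the two constructs share a backbone, reporter, ribosome binding site and promoter–reporter junction. Keeping LuxR in the same position in both is desirable, since it matches the burden.
3. Take the zero-AHL reference as your only denominator, so that RPU = S(sensor at each dose)/S(reference without AHL). Label the spreadsheet accordingly.
4. Use the remaining reference wells solely to diagnose the error. With r = 1 − S(reference with AHL)/S(reference without AHL), the old entry was overstated by a factor of 1/(1 − r). Unchanged growth does not mean that r is zero.
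5. Verify the cause by testing J23101 and PlacIQ with neither component, LuxR alone, AHL alone and both. Specific repression lowers only J23101, and only with both. A fall in PlacIQ as well points to a global problem.
6. Check that the inverter's threshold was itself measured against a reference free of activated LuxR. Also test any J23101, J23102 or J23104 in the design, including a promoter driving luxR, since these may weaken on induction.
7. Choose the lowest dose whose recalculated output exceeds the threshold by more than your day-to-day variation. If none does, strengthen the sensor or select a more sensitive gate.

Base the decision on your own measurements. The repression is known from a narrow set of conditions, and its size in your strain could be quite different.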